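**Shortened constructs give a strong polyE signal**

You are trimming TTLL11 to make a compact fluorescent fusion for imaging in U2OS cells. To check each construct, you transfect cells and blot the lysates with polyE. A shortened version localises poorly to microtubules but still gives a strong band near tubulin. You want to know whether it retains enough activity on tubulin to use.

**Possible cause:** The band may belong to another protein, because polyE recognises glutamate chains wherever they occur. In HEK293T, an unknown TTLL11 substrate migrates between the tubulins and remains modified by binding-defective mutants. This rests on qualitative overexpression blots and needs checking in U2OS.

**Test:** Run full-length enzyme, your construct, empty vector, inactive E441G and binding-defective I594W on a gel that separates tubulins. Detect polyE in one channel and locate both α and β with subunit antibodies in another. Never assign β simply because it is the next band below α. Look for an intervening band that I594W retains.

**Remedy:** Measure only confirmed tubulin bands, normalise to total tubulin, subtract empty vector and compare with similarly corrected full-length enzyme at matching expression. Control subtraction alone cannot remove an extra product of TTLL11 itself.

**Interpretation:** If only the intervening band survives, the truncation probably impairs microtubule recognition. If every band fades, examine catalysis, folding and expression. Purified enzyme and microtubules can confirm an important result.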